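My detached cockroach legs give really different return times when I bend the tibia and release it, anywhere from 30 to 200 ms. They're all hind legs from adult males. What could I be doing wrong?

Most likely your legs differ in how much they've dried or aged since removal. Water loss and deteriorating muscle both change the recoil. Cut every leg at the same place through the coxa, leaving the femur intact, seal the stump with petroleum jelly and keep it over damp tissue in a closed dish. Test at a fixed time, say ten minutes after removal, and at the same temperature. Let chilled animals warm up fully first.

The next suspect is the bend itself. The joint is viscoelastic, so a longer hold tends to give a slower, less complete return. Bend to a fixed stop, perhaps 40 degrees from rest, hold for one second and release by sliding a fine pin off the tibia, since forceps can stick or add a push. Mount the femur without squeezing it, with the tibia swinging horizontally and the tarsus clear of everything. A dragging claw or a film of water can slow it considerably.

Your endpoint could also produce much of that spread. The last few degrees are slow, so deciding when the leg has finished is unreliable. Measure the time to halfway back and record the final angle separately. Aim for 1,000 fps if you can, because a 30 ms return covers only about seven frames at 240 fps and one at 30 fps.

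To tell these apart, first rescore any existing videos using the halfway time. If the spread collapses, it was the endpoint. Otherwise, test three fresh legs five times each, a minute apart, and repeat at 30 and 60 minutes. Scatter between consecutive trials points to the release, drift over the hour to drying or ageing, and consistent differences between legs to mounting or the animals themselves. Exclude trials with visible twitching, as fresh legs can still contract.

If the differences survive remounting, they're probably real. Record leg size and time since the final moult, and use one average per animal.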